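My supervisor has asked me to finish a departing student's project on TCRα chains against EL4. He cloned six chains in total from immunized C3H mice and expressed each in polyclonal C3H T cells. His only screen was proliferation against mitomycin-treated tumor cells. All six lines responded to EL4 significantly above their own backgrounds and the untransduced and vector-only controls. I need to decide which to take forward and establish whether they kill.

Every chain he cloned passed, so his screen excluded nothing. Tumor-only screening causes trouble when chains that kill without measurably proliferating are dropped. MHC-matched splenocytes can rescue those, but I have no rejected chains to rescue.

I will take all six straight to the usual killing assay, using untreated fluorescent targets for 24 hours with two T cells per target. Propidium iodide will give me the fraction of targets that died. I will keep chains that kill EL4 significantly better than control T cells and spare a syngeneic tumor.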